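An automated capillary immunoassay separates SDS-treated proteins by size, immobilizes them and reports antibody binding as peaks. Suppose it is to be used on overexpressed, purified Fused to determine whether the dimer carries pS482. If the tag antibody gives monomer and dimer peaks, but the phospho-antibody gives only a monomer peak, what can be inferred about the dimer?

An antibody signal counts only epitopes that the antibody can recognize. Within the linear range, it is proportional to protein amount × fraction modified × fraction accessible. Dividing by the tag signal corrects for amount, but a zero can still mean either absent or inaccessible.

On Western blots, the SDS-resistant Fused dimer hides its pS482 while displaying pT158/S159. Why should one site be hidden and another visible? The structure responsible isn't established, and the decision does not require it, since separating the subunits restores detection. The effect is known from blots, so check it in the capillary by changing accessibility while holding the material constant.

Start with dimer alone, since free monomers would contribute their own signal. Excise it from an SDS gel, electroelute and concentrate it. Dissociate a portion over 4 to 8 days in 2× SDS loading buffer at −18°C. Assay equal intact and dissociated aliquots, requiring the tag to show a dimer peak and a monomer peak respectively. If pS482 per tag rises, report the dimer as phosphorylated and its intact peak as an underestimate.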